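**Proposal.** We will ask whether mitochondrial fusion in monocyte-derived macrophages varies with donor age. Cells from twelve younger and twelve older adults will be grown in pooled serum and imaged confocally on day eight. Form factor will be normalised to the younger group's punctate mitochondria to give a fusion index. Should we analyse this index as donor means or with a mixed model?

**Review.** Either model would inherit the index's assumption that an outline reveals how an object arose. When several processes yield one outline, all get booked under a single name. In gas-detector maps of radioactivity, for example, air pockets and dust produce hotspots, probably from discharges, that are counted as radioactive grains.

Your spurious grains would be buds, dumbbells and adjacent fragments. With the reference group near the circular minimum, any of these pushes the index upward. More fission in older donors could thus be published as more fusion.

Against a punctate baseline, higher form factor can accompany fragmentation, probably because budding makes dots less round. Please establish direction from size first. Fix day-eight cells from several donors per group for transmission electron microscopy, and measure maximum Feret diameter on an initial 100–150 profiles per group. Donor means will serve, but compare whole distributions too, since sections cut at arbitrary angles. Call a raised index "reduced circularity" until smaller profiles support fragmentation, or longer profiles and continuous tubules support elongation.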